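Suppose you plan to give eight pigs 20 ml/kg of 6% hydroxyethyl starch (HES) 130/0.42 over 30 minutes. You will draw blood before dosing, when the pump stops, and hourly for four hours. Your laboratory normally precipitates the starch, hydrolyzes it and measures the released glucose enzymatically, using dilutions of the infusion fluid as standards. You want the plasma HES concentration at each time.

**1. How does the starch produce a reading?**

Hydrolysis releases both unsubstituted and hydroxyethylated glucose, and the enzymes detect only the first. The standards convert that signal to HES correctly if the sample is substituted to the same degree as the infusate. A more substituted sample reads low.

**2. Can the sample drawn when the pump stops be assumed to match the standards?**

No, because metabolism operates throughout the infusion. In pigs dosed this way, the enzymatic result can already be about a fifth below a total-glucose result, and the gap lasts at least four hours. The likely reason is that lightly substituted starch is cleared first, with most of the shift happening while the pump runs.

**3. What should you measure?**

Measure total glucose, which should be more accurate on chemical grounds because it includes the substituted units. Boil 0.5 ml hydrolysate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cool, and read at 405 nm against identically treated standards. Do this at every time point, including the first.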